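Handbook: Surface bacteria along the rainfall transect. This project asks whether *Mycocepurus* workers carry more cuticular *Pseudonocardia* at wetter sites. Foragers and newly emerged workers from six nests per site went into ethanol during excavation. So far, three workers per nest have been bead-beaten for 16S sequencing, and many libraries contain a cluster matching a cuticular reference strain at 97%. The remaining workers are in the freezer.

The workers were ground whole, so every library includes gut DNA. Early-diverging attines can carry *Pseudonocardia* internally, and gut and cuticular forms share a 97% cluster. An apparent rainfall effect could therefore have nothing to do with the cuticle.

1. Relabel existing positives as "location unknown", because the reference match cannot assign a body site.
2. Dissect propleural plates and guts from frozen workers of both ages, because abundance changes with age.
3. Sequence the two tissues separately and without culturing, which can magnify rare strains. Include blanks and a known wild carrier to help interpret faint signals.
4. Test rainfall against the plate results and analyze guts as a separate response. A positive gut with a negative plate supports internal carriage only.
5. Fill sampling gaps with new field collections. Live laboratory stocks may have gained surface bacteria that they lacked outdoors.
6. Restrict negative conclusions to the sites and tissues examined, because some attines grow bacteria elsewhere on the body.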